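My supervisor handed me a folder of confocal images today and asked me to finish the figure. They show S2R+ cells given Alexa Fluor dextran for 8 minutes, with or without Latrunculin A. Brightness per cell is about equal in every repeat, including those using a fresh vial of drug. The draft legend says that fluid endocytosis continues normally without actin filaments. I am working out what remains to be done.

Eight minutes is a long time for cells that can lose about two-fifths of their dextran in five. Latrunculin A holds back outgoing fluid as well as incoming fluid, so the treated cells could be taking in less than half as much and simply keeping more of it. Fresh drug and further repeats would reproduce that cancellation.

What I need most is a 1-minute pulse at 1–2 mg/mL, with each dish on its own timer. If the images are faint, I will work on detection and leave the clock alone. I will run 3, 5 and 10 minutes alongside, all ending after 30 minutes in drug.

I also need a separate washout experiment. I will fill untreated cells for 2 hours, rinse, add drug or vehicle without dextran, and track what remains minute by minute.

These timings are only lightly tested, so I will check that early control uptake is nearly linear. If the gap closes with longer pulses and treated cells empty more slowly, the legend must say that both entry and exit are impaired.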